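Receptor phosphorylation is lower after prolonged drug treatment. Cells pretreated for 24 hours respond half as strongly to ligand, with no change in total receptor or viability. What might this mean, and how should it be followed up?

The likeliest explanation is that less receptor is at the surface, since a total receptor blot also counts internal pools. Alternatively, the drug may induce negative feedback, such as phosphatase activity, or simply inhibit the receptor directly.

Start by comparing 15 minute, 4 hour and 24 hour pretreatments with matched vehicle controls, followed by about five minutes of ligand. Immediate inhibition suggests a direct effect, whereas slow onset favours trafficking or feedback. In parallel, measure surface receptor before stimulation, using flow cytometry on chilled live cells or surface biotinylation. Since total receptor is unchanged, divide phospho/total by the surface level, each relative to vehicle, and report all three values. Treat the result as a rough index, because it assumes phosphorylation scales with the surface pool.

If surface receptor falls by about half, that could explain the whole effect, and immunofluorescence should show whether it sits in endosomes or the secretory pathway. If phosphorylation per surface receptor is reduced, run a ligand dose response and a 2 to 30 minute time course. A rightward shift suggests reduced ligand sensitivity, while a lower maximum points towards reduced kinase activity or faster dephosphorylation. For a tyrosine kinase receptor, closing the gap with vanadate would support phosphatase involvement.

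Check the unstimulated lanes too, because a doubled baseline halves the fold response without changing the peak. Finally, test recovery after washout, use a structurally unrelated drug against the same target to assess specificity, and measure a downstream output such as phospho-ERK, since half the receptor phosphorylation may still support full signalling.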